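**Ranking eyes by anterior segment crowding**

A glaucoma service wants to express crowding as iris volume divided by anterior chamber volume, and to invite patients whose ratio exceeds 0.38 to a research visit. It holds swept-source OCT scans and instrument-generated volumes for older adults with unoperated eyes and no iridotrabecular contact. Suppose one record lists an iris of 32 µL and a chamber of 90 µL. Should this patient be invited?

Direct division gives 0.36 and excludes the patient, but the numerator is probably too small. Pigment hides the iris root and the pupil margin merges with the lens, so the software leaves out roughly 7-10% of the tissue. The denominator is only about 1% too large. Both errors lower the ratio, and the iris accounts for most of the shift.

Repair the volumes before dividing.

1. On each radial slice, carry the iris root out to its junction with the ciliary body. Expect nearly every slice to need this.
2. Bring the outline to the pupil margin and to the outer border of the posterior pigment epithelium.
3. Return the angle recess, often drawn back on the ciliary body, to its true apex.
4. Adjust the anterior lens surface where it strays.
5. Obtain a second reader's review, then calculate each volume as V ≈ (π/N) Σ(A × r). Here N counts evenly spaced full-width slices, the sum covers all 2N half-slices, A is the outlined area, and r is the distance from its centroid to the scan axis.
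6. Revisit any tracing that shrinks the iris or moves the chamber by more than a few percent.

Where only readings from software comparable to the CASIA SS-1000's survive, add 3-3.5 µL to the iris and take 1% off the chamber. Our record becomes approximately 35.5/89.1, or 0.40, which qualifies. Mark this as an estimate and repeat the calculation with iris additions from 0 to 8 µL, since individual eyes differ. The ratio then spans 0.36 to 0.45. Because this range crosses the cutoff, the invitation should be settled by retracing the scans.

These allowances rest on limited evidence from older eyes. A service with different equipment, software or patients should correct a sample by hand and use its own mean paired difference.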